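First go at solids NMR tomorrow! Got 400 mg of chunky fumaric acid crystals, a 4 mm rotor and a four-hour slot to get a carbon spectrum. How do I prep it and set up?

Use CP-MAS, and plan around a proton T1 that could be minutes or longer.

- Grind about 150 mg thoroughly today to help spinning and shorten T1. Pack 80 to 100 mg in evenly tamped layers.
- As backup, ball-mill another 150 mg dry with 2.8 mg anhydrous CuCl2 (30 Hz, 30 minutes). Paramagnetic copper may cut T1 to seconds. Check by powder diffraction for reaction or a changed form.
- Have someone check the cap and supervise spinning up to 10 kHz.
- Optimise on glycine first, referencing its alpha-form carbonyl to 176.5 ppm, then retune on your sample.
- Use a 2 ms ramped contact, about 80 kHz decoupling and 30 ms acquisition, within probe limits.
- Compare single scans after 30, 120 and 600 seconds of recovery. Choose the best signal divided by the square root of the delay, then accumulate.

Expect peaks near 136 and 172 ppm. If they're weak, lengthen the delay, grind further, or run the backup with a delay of 1.3 times its measured T1.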